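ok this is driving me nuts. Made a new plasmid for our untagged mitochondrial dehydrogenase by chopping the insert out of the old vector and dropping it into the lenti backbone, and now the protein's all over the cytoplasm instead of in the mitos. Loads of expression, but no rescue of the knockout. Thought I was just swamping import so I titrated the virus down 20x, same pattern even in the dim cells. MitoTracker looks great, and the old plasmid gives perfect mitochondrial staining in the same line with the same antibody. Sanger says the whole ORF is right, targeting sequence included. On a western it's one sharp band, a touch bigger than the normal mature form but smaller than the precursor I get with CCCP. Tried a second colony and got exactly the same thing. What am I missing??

My bet is that translation is starting at a downstream methionine inside the targeting sequence. That gives a protein missing the front of its presequence, so it never gets imported or processed. It would be smaller than the precursor but bigger than the mature form, exactly as you see, and stay cytosolic at any dose. A perfect ORF doesn't rule this out, because what the subcloning changed is the sequence just upstream.

The likeliest culprit is an out-of-frame ATG in the new junction or leftover polylinker. Ribosomes start there, run past your real start, and leave mostly downstream initiation to make your protein. NcoI, NdeI and SphI sites all contain an ATG, so check for those. The other possibility is that you cut away the Kozak sequence and ribosomes now skip the first ATG, though that alone usually leaves some mitochondrial signal. Either way, a second colony would have the same junction.

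Get whole-plasmid sequencing on both constructs, or check whether your Sanger reads reach far enough upstream. Compare everything from the transcription start to the ORF in all three frames, then look for an in-frame methionine in the presequence that fits your band. At the bench, your band shouldn't shift with CCCP if it's never imported.

To fix it, PCR the ORF with a strong Kozak directly against the real start and clone it in with no upstream ATGs, or copy over the leader that worked in the old plasmid. Check localization by transient transfection before making more virus. I wouldn't just mutate the internal methionine, since that leaves the real start bypassed.

If the junction is clean and there's no suitable methionine, look for cryptic splicing removing part of the targeting sequence. Run RT-PCR across the 5' end in the transduced cells and sequence the product. If it's spliced, remove the splice site with silent changes or switch backbones.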